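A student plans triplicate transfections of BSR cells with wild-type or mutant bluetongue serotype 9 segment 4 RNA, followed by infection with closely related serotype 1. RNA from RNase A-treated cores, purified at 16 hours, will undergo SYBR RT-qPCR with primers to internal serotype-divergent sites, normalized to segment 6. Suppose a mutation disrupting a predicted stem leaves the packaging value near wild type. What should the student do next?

A near-wild-type value is informative only if the signal comes from packaged serotype 9 RNA. The infecting virus supplies its own segment 4, probably in excess, so cross-amplification could make any mutant look normal. However, the primers target divergent sites, and mismatches in both primers, especially near their 3′ ends, commonly suppress amplification by roughly a thousandfold or more. If even 1% of cores carried the transfected segment, that background would be about a tenth of the signal or less. Concealing a substantial defect would require background comparable to the whole wild-type signal, which is unlikely.

Unpackaged transfected RNA could also inflate the value, but core purification and RNase A together should remove most of it. Normalizing to segment 6 then accounts for differences in core recovery.

The student should therefore accept that the mutation has little effect on packaging in this assay, provided the usual infection-only control is well below the wild-type signal. The next step is to test other predicted stems or a more extensive disruption of this one, since the predicted pairing may be absent, dispensable or redundant. A compensatory mutant would add little, because there is no defect to rescue.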